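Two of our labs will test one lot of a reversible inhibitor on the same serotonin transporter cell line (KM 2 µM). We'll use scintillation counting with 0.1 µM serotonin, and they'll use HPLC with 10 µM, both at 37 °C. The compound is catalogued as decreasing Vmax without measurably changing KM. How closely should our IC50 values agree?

Your assays work the protein at very different rates. Changing the rate changes how long it dwells in each conformation, and hence how readily a selective inhibitor catches it.

Your transporters will mostly rest facing outward, while theirs will linger facing inward. If the compound prefers the latter, their IC50 could be roughly a third of yours, though the size depends on the compound. You might wrongly blame the detection method.

Don't count on agreement, because the catalogue entry doesn't prove substrate-independent potency: imprecise KM estimates easily conceal this preference. Have one lab run full curves at 0.1, 2 and 10 µM together, with one readout, matching preincubation and linear uptake. Put a confidence interval on the low-serotonin IC50 divided by the high-serotonin IC50. A value reliably above 1 would rule out pure noncompetitive inhibition, and that ratio is the difference to expect between your labs.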